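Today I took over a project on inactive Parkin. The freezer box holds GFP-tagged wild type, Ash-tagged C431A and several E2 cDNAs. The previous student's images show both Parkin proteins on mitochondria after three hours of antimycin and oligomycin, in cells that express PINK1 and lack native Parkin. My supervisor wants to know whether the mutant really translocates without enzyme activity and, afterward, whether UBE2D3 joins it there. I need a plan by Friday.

Before anything else, I must check whether each tag self-associates, because that can reverse the result. Ash oligomerizes, so these images cannot tell me what the mutant does unaided. Parkin normally recruits more of itself by adding ubiquitin that PINK1 then phosphorylates. Without this feedback, GFP-C431A should barely move. With Ash, or even a GST dimer, one molecule anchored to phospho-ubiquitin probably tows others along, making the dead enzyme visible on mitochondria.

So I need to make the two missing constructs, GFP-C431A and Ash-wild type, using a monomeric GFP for both members of the GFP pair. That pair will answer the question about catalysis. More wild-type controls alone would tell me nothing about rescue. I also want Ash-C431A/A320R, whose defective phospho-ubiquitin binding should eliminate recruitment.

All five get drugs or vehicle for three hours. I will count over 100 cells per condition in each of three experiments, and check phosphorylation of the Ash fusion on a Phos-tag gel. I expect the mutant to accumulate well only with Ash and an intact binding site. Since the precedent is overexpression in a single line, I need to see this myself, and I will make no claims about speed or mitophagy.

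For UBE2D3, clustering becomes an advantage. A GFP-tagged E2 might stay diffuse despite binding, so I will fuse it to tetrameric Azami-Green and coexpress Ash-C431A. Blocked transfer and multiple contacts should hold a partner in foci. The E2 keeps its catalytic cysteine, because loaded ubiquitin strengthens binding, and it has no membrane anchor to remove.

I will image before and after depolarization to catch baseline puncta, calculating each cell's green intensity on the mitochondrial marker over its total green intensity. My negatives will be the bare fluorescent tag and UBE2L3 F63R. Foci would establish only binding, so I will finish by verifying E2 loading and assaying ubiquitination of isolated damaged mitochondria with active Parkin over tenfold enzyme dilutions.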